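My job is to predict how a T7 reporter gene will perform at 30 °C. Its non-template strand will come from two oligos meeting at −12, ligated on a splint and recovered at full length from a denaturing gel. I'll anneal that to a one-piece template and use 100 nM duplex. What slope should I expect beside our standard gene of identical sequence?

A junction inside an enzyme's binding site makes me pause, because its cost can depend on which strand carries it. In unligated T7 promoters, a non-template nick at −12 about doubles response time, while a template nick changes little. My junction is at that very position on the slower side.

But the penalty needs a break in the backbone. Ligation seals it with an ordinary bond, and the denaturing gel removes any pieces left unjoined. The polymerase will meet two continuous strands, just as in the standard.

I expect the same early slope within normal scatter, and I'll use our usual enzyme amount and reading schedule.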